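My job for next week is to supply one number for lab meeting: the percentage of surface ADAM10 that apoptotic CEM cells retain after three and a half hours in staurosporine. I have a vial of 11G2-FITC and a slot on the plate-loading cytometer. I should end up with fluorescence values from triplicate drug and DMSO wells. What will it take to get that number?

A quick answer of “almost none” would claim protein loss I hadn't demonstrated. Apoptosis nearly eliminates 11G2 staining in these cells even while ADAM10-dependent CD43 shedding grows, and this clone can't distinguish hidden from absent protein.

I'll also stain intact cells with a knockout-validated antibody to an extracellular site outside the disintegrin domain, then compare background-subtracted apoptotic-to-live ratios. If only 11G2 drops, I'll favor masking and try the other antibody for my number. If both drop, I'll seek confirmation by surface biotinylation before reporting loss.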